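Shrinkage and distortion in fixed mouse embryos

Formaldehyde followed by Bouin's solution can shrink unossified embryonic mouse heads by about a quarter in linear size and change their shape. Taking fixed measurements at face value, or allowing for only modest shrinkage, then underestimates living size. Formaldehyde–glutaraldehyde mixtures shrink these heads far less, yet with 1% glutaraldehyde they can keep their size and still be distorted after scanning in air.

In any specimen, preserved size does not prove preserved shape, and precise measurement cannot reveal a bias that every sample shares.

Dehydration by Bouin's may explain the shrinkage, though the preceding formaldehyde step could contribute. The distortion with 1% glutaraldehyde may reflect sagging in air, or handling.

For micro-computed tomography in air, fix overnight at 4°C in 4% formaldehyde with 5% glutaraldehyde in phosphate-buffered saline. Then soak for 1 hour at room temperature in iothalamate meglumine (Cysto Conray II). This distorts shape less than the Bouin's or 1% protocols and gives comparable scan surfaces. It costs a little under a tenth of linear size, and slight distortion can remain.

These effects are known from side views of C57BL/J heads at embryonic day 10.5, and may well change with stage or fixation schedule. Results also differ between labs, so check your own material before reporting living size, pooling protocols or interpreting subtle shape differences.

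Photograph six to ten embryos submerged beside a scale when fresh, after each fixation step and after scanning. Reposition and rephotograph a few to estimate error. Compare each embryo with its fresh state, assessing size and shape separately.

If shrinkage is consistent, first try dividing measured size by your own fraction retained, calibrating stages or genotypes separately if they differ. Centroid size is already linear, so take no cube root. Rescaling cannot restore shape, so if distortion approaches the effect you are studying, try gentler handling and a supported mount, then measure again.

Without fresh material, report fixed size. For similar heads given 4% formaldehyde overnight at 4°C and then 3.5 hours in Bouin's at room temperature, you can add a rough estimate of fresh centroid size by dividing by 0.735. State the factor, and do not assume that it holds for other stages, schedules or three-dimensional landmarks.

Uncorrected specimens are fine for counting somites, scoring missing structures or choosing a mount, and whenever the changes are too small to affect your question. For comparisons among these or similar soft embryos, process every group identically by default. If your conclusion depends on living size or shape, calibrate first.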